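Can an average move when no individual responds? In developing fruit fly wings, certain slow-growing cells occupy more tissue in females than in males, and nobody knows why. A batch with extra females therefore mimics a successful treatment. Any pooled measurement can shift this way if it blends unlike classes in varying proportions.

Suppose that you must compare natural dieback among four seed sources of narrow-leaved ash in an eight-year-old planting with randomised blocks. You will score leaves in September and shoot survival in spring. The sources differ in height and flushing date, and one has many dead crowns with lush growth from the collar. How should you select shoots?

The parts match as follows.

- Each seed source corresponds to a batch of larvae.
- Branch shoots and collar sprouts correspond to the two sexes.
- A sprout-rich sample could mimic tolerance, as a female-rich one mimics rescue.

Here, however, damage itself alters the mixture, so even random selection among living shoots could flatter the worst source.

In common ash, very vigorous shoots with over 20 leaves, mainly collar sprouts, can show much less necrosis and mortality than ordinary shoots. This is thinly documented and unexplained, and needs checking in narrow-leaved ash.

Select two branch terminals per tree, and tag sprouts as an additional class. Record crown dieback, origin and leaf count. Plot both outcomes against leaf count and origin within blocks to test the 20-leaf cutoff, and compare sources on ordinary shoots and crown condition, reporting sprouts separately.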